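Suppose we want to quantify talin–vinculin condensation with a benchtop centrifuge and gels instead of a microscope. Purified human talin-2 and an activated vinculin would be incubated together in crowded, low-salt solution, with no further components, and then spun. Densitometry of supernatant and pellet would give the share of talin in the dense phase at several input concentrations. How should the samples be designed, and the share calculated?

Start from what reaches the pellet. Let P and S be the talin amounts in pellet and supernatant, corrected for the fraction loaded on the gel. The pelleted share is f = P/(P + S). It includes a background b from aggregates and trapped liquid, so the condensed share is approximately f − b when b is small.

That difference reports condensation only if droplets form before the spin. Droplets require vinculin to bind talin, and binding requires vinculin to open. Two contacts hold its head to its tail. In this solution, talin-2 condenses with full-length vinculin disrupted at both, but not with one contact disrupted or with wild type. D1 fails too, probably because it cannot link talin dimers into a network. Changing the instrument changes none of this. N773A/E775A, which targets one contact, will probably give f close to b, even though the pair is capable of condensing.

The procedure follows from this.

1. Make full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q, and talin-2 with L435G to limit cleavage.
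2. Prepare wild type and the five-mutation protein plus A50I, which blocks talin binding, to estimate b. Include N773A/E775A as a comparison.
3. Premix each with talin at two or three concentrations. Dilute into 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP). Keep final salt identical, since salt can itself open talin.
4. Leave for one hour at room temperature, then spin all tubes alike. Inspect a trial supernatant once under a microscope to confirm that the spin clears droplets from this viscous buffer.
5. Measure P and S within the stain's linear range. Large control pellets suggest nonspecific condensation or already-open talin, and should be resolved before subtraction.

With low backgrounds in hand, report f − b for the five-mutation vinculin as the measure of the pair's condensation.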